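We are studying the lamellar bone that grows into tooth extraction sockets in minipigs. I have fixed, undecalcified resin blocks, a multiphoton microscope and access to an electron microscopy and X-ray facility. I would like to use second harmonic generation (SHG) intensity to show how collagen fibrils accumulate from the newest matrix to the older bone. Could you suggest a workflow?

Plan to measure fibrils separately, because intensity will probably rank your regions backwards. Expect deep, unmineralized osteoid to be brighter than the mature bone beside it, despite having far fewer fibrils. Its molecules seem ordered enough to generate SHG, while mineral may attenuate the signal from bone.

1. Cut 4 µm sections and image them unstained, exciting at 910 nm and collecting at 450–460 nm. Keep both regions in one frame, and set the gain on the osteoid so it does not saturate.

2. Map mineral on exactly the section you imaged, using backscattered electrons or calcium and phosphorus mapping. This matters most, since the band is only around 8 µm wide and consecutive sections differ.

3. Register on osteocyte lacunae. Avoid matching tissue edges, because backscatter can miss osteoid. Provisionally call the bordering band with SHG but little or no mineral deep osteoid.

4. Rotate crossed polarizers. Deep osteoid shows birefringent bands continuous with the lamellae, whereas any superficial osteoid lacks birefringence. Goldner trichrome on a neighboring section can show the deep layer in red and fibrillar regions in blue-green.

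5. Calculate (osteoid intensity − background)/(bone intensity − background) for adjacent regions with similar lamellar orientation. Expect a value above one. Use the calcium profile to set apart the mineralization gradient, roughly 10 µm wide.

6. Assess fibrils by transmission electron microscopy, which should show few in the bright band. Small-angle X-ray scattering should show oriented scattering without the 67 nm reflection, but that absence alone is inconclusive because mineral strengthens the reflection.

The evidence for this ordering is slim, so estimate the ratio across your own pigs. You could probe the role of mineral by decalcifying a section and imaging it again. Do not extend the expectation to woven bone in the sockets or to superficial osteoid, and allow for surfaces with no deep layer.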